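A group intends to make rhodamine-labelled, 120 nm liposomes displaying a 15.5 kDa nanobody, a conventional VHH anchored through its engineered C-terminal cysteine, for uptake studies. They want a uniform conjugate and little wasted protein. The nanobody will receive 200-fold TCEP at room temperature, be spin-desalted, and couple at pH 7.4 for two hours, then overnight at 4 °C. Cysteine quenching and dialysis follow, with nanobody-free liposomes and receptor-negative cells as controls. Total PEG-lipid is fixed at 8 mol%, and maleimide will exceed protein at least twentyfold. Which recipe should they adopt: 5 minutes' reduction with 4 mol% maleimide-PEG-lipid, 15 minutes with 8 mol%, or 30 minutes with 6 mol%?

A 120 nm liposome has about 45,000 square nanometres of outer surface, enough for roughly 70,000 lipids. At 4 mol%, that gives around 2,800 outward-facing maleimides. A twentyfold excess means at most about 140 nanobodies per liposome, or around 260 if the ratio counts both leaflets. Each covers roughly 10 to 15 square nanometres, so they occupy under a tenth of the surface. Protein is limiting even in the leanest recipe, with plenty of room to attach.

Going to 6 or 8 mol% could speed coupling by up to twofold, but thiols react quickly with maleimide at pH 7.4, and two hours plus a night leaves little to gain. Hydrolysis will remove some maleimide, though hardly enough to exhaust that excess during coupling. Total PEG is fixed, so shielding barely changes. The extra groups would mainly offer more opportunity for slow lysine reactions and leave more quenched or hydrolysed residues on the surface.

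The reduction is similarly oversupplied. An exposed terminal cysteine, whether capped or joined in a dimer, should be largely freed within minutes by 200-fold TCEP, which means millimolar reductant at ordinary protein concentrations. The VHH also has a conserved internal disulfide, which is buried and reacts more slowly. Extending treatment to 15 or 30 minutes therefore adds little useful thiol while giving that bond three to six times as long to open. How readily it opens depends on the nanobody, but any that does could be trapped by the abundant maleimide, giving wrongly anchored or poorly folded protein. The uptake controls would not reveal that mixture.

The short treatment does risk leaving a little protein unreduced, but that fraction mostly stays uncoupled, whereas over-reduced protein ends up in the product. Residual TCEP can consume maleimide, yet spin desalting should remove most of it, and the remainder is unlikely to use up the excess.

They should adopt 5 minutes' reduction with 4 mol% maleimide-PEG-lipid, keeping the rest of the procedure as written.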